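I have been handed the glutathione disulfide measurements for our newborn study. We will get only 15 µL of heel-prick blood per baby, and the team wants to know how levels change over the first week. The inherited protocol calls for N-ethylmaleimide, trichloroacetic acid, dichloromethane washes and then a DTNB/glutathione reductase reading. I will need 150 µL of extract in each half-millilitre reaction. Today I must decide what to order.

That is a lot of extract, so whatever dissolves during washing will reach my enzyme. Dichloromethane would cost me about half the rate, and chloroform or ethyl acetate would cost more. Washing the standards too would correct the numbers, but I cannot spare the signal.

I will order 1-octanol, which barely enters water and should keep about 95%. I will wash three times with 750 µL, discard the top layer each time, and neutralize without evaporating. My standards will get identical handling, and I will check one against plain buffer first.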